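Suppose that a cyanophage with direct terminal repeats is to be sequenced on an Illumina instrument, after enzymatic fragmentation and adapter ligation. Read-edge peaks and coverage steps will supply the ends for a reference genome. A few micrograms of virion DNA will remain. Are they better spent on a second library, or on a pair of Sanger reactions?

Observe that peak, step and replicate would all depend on one way of sampling. Whatever that sampling leaves out is missing from every result, however well the results agree. In clinical microbiology, a second stain can miss the yeasts that escaped the first, possibly because sparse cells never reach either slide.

Here the sample is the collection of sequenced fragments. If it underrepresents the outermost DNA, peak and step shift inward together, a second library may copy the shift, and the reference acquires a shortened repeat.

Ion Torrent libraries can miss one end by about 75 bp while placing the other correctly. Since the cause is unknown, this is only a suspicion for Illumina, and the Sanger reactions should settle it. Prime directly on virion DNA, facing outward from within the repeat, 150–250 bp from each candidate. Each trace should roughly halve at an untemplated A, immediately after the terminal base. Pending both traces, report approximate ends and a likely minimum length.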